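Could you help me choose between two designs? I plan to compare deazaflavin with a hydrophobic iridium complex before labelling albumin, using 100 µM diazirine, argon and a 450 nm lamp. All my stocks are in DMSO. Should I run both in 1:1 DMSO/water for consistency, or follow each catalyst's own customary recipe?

Your first design imposes one medium on candidates with different requirements, and so partly measures how well each tolerates it. Cell biologists meet this when a recipe that turns fibroblasts into dopamine neurons makes glial progenitors look unpromising, although they convert well in another medium. Your mixture suits iridium, and deazaflavin would be undersold like the glia.

Take the second route, provided the deazaflavin recipe is aqueous. Under your lamp it oxidises DMSO to dimethyl sulfone and consequently degrades sooner. Add 10 µL each of 1 mM deazaflavin and 10 mM diazirine to 980 µL of phosphate-buffered saline, so that the stocks supply the only DMSO. Keep iridium in the 1:1 mixture, with matching concentrations, sparging and exposure.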